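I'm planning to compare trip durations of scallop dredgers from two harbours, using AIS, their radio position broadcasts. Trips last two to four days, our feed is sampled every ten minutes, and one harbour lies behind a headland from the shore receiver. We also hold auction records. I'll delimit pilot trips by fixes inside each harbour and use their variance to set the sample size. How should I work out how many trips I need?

Most people would ask about timing resolution, but ten minutes is trivial against trips lasting days. I would look instead at your requirement that every event be directly seen. When some real events are harder to see, the losses concentrate in that class and can masquerade as a group difference. Cell biologists who count only visible organoids miss progenitors that make small clones, and so mistake a difference in size for one in frequency.

Your faint cases may be calls behind the headland. Missing them would join successive trips, inflating that harbour's mean and variance, and distorting your sample size. In trawler monitoring systems, about one trip in eight can lack a port record at an end, even with compulsory transmission. For your AIS feed this is only a suspicion, so first tabulate gaps near each harbour and see whether auction landings fall within supposed trips.

If they do, flagging won't repair the durations. Infer a call wherever a boat disappears inbound and reappears outbound with time to spare after steaming in and out. Tune distance, speed and gap limits separately for each harbour, confirm against the auction records, and set boundaries using travel time to the quay. Calculate your sample size from the variance of those repaired trips.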